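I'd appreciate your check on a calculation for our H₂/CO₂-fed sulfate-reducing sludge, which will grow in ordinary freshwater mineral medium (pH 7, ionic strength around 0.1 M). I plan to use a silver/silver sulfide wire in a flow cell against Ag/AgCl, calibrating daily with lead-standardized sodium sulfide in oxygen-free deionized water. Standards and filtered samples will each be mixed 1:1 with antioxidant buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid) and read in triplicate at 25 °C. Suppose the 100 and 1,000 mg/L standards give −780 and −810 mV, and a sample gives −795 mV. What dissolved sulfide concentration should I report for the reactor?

I'll begin with the slope. The standards differ by 30 mV over one decade, close to the 29.6 mV expected for a divalent ion at 25 °C. The sample lies halfway between them in potential, so it lies halfway in the logarithm of concentration, giving 100 × 10^0.5, or 316 mg/L.

My first question is whether standards in deionized water can represent a medium with an ionic strength of 0.1 M. After mixing, the medium adds only about 0.05 M to a background of roughly 1 M or more from the buffer. That should barely change the activity coefficient or junction potential. I would need about 9 mV for a twofold error, and I expect around a millivolt at most.

I also wonder whether the CO₂ feed could consume enough hydroxide to lower the fraction present as free sulfide ion. The buffer starts at 2 M NaOH, and after neutralising the EDTA and ascorbic acid and mixing 1:1, roughly 0.5 to 0.7 M remains. Even a generous 50 to 80 mM of inorganic carbon, together with the sulfide, would consume only about 0.04 to 0.06 M in the mixture. That could bias the result low by up to roughly a tenth, or about a millivolt, but it comes nowhere near exhausting the buffer.

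At pH 7, about half the sulfide is volatile H₂S, so I would filter without vacuum and mix promptly. Once it is in the alkali, that fraction is trapped and counted, and ascorbate protects it from oxidation.

I would report about 320 mg/L total dissolved sulfide, or roughly 10 mM if your standards are expressed as sulfur. Each millivolt corresponds to about 8%, so further digits are not warranted. Do not double the result, because the standards and sample underwent the same dilution.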